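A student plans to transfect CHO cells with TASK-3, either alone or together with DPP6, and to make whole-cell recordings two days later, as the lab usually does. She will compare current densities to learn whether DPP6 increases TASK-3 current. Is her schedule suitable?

Question 1. When does early recording understate the role of DPP6?

Answer. It does so when DPP6 is knocked down in cultured mouse cerebellar granule neurons. Resting conductance changes much less at 8–10 days than at two weeks.

Question 2. Does that apply to her experiment?

Answer. No. She is expressing proteins in a cell line, with neither a knockdown nor developing neurons. DPP6 clearly increases TASK-3 current in CHO cells.

Question 3. What should she do?

Answer. She should transfect both groups in parallel and compare their current densities two days later, as planned.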